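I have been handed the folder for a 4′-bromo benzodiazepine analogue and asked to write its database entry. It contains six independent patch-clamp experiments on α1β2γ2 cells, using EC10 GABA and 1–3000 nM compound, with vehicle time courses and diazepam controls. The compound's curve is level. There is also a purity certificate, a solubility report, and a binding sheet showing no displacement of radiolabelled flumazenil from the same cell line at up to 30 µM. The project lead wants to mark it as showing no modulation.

My first thought concerns the 4′ halogen. Compounds like this can occupy the classical site and boost the current while reducing it through some other site, leaving a level trace. Whenever that is possible, I want a complete curve in flumazenil to see whether the current sinks beneath the GABA-plus-flumazenil control.

That explanation requires occupancy of the classical site, though, and the binding sheet rules it out. The compound displaces nothing at ten times the highest concentration used in the recordings, on the same receptors. It cannot be producing appreciable potentiation through that site, so any inhibition would have had no such cover. I do not need to request flumazenil recordings. Diazepam competition would add nothing either, because the binding result also excludes silent occupancy.

That leaves the routine work, which I will do in this order.

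1. I will match the batch numbers across the documents and confirm that the stated solubility covers the concentrations used.
2. I will check that each recording had a steady baseline and that diazepam enhanced the current as expected.
3. I will express each response as the current with GABA and compound divided by the current with GABA alone.
4. I will divide those values by the vehicle ratios at matching times to allow for rundown.
5. I will calculate a mean and confidence interval at each concentration, counting each independent experiment once, and inspect the plot for a trend. If it is as level as it appears, I will not fit a potency.

Provided those ordinary checks pass, my entry will read, "No detectable modulation of α1β2γ2 was found at 1–3000 nM with EC10 GABA, and no classical-site binding was detected up to 30 µM." I will leave the fields for other subtypes blank and tell the project lead that the proposed classification stands.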